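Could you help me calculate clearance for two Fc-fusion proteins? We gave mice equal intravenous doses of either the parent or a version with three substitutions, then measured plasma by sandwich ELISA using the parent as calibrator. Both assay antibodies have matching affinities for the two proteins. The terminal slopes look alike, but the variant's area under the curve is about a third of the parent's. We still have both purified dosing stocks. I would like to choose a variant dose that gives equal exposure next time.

Check the variant's concentration scale before tripling its dose. Clearance is dose divided by area under the curve, so an assay that reads low makes clearance look high while leaving half-life untouched. Matching affinities offer no protection, because they do not measure detection of captured protein, whose shape may have changed.

1. Quantify both dosing stocks by A280, with the appropriate extinction coefficients.
2. Make a dilution series of each in blank mouse plasma, on the same plate. Fit four-parameter logistic curves and inspect parallelism, remembering that parallel curves can still be severalfold apart.
3. At each usable level, divide the variant's parent-calibrated result by its known concentration. Call this r. Its size and direction have to be measured for your protein.
4. Reread the variant samples against the variant curve. This is the step your dose depends on. If r is constant, you can instead divide the old area by r and multiply the old clearance by r.
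5. Confirm recovery of about five spiked concentrations on several days.

If an exposure gap remains and kinetics are dose-proportional, multiply the dose by the corrected parent-to-variant area ratio.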